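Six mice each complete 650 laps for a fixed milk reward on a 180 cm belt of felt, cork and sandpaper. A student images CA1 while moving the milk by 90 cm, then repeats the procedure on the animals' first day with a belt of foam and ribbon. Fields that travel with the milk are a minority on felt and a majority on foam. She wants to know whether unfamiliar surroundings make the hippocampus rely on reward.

**Why can't these sessions answer her question?**

Foam is both unfamiliar and second in order. When a task is repeated in a second environment, goal referencing can take over and outlast matched training. Either explanation predicts her result.

**Which measurement would separate the explanations?**

She should retest after 650 foam laps, recording 100 laps before and after the move. For cells reliable in both blocks, the peak change Δ gives d = min(|Δ|, 180 − |Δ|). If fixed-reward data justify a 15 cm tolerance, d ≤ 15 is space-referenced, d ≥ 75 is goal-referenced, and the rest are intermediate. A return toward each mouse's felt fractions favors novelty. An enduring excess favors history, provided that retested felt-only controls lack it. Additional mice should start on foam to balance the materials.

**Can she assume the excess will endure?**

No. The tactile-belt evidence is sparse, and laboratories get different answers for reasons still unidentified. In virtual reality, goal referencing may grow only slightly while spatial coding survives. She has to test her own preparation.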